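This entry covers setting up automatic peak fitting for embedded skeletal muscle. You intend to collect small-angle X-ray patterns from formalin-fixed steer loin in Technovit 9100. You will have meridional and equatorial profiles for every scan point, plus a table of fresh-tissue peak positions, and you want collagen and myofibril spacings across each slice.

Fitting at the tabulated positions fails here, because this resin removes collagen's peaks and shifts the broadened myofibril peaks to about 1.4 times native q. Don't conclude that collagen is missing.

The evidence is sparse, so first compare untreated, solvent-processed and fully embedded pieces from one loin.

Inspect summed profiles, then try two Gaussians at 1.4 times the tabulated muscle positions. Confirm a ratio near √3 and report the spacings as changed by processing. For near-native values of both spacings, switch to formalin-fixed, unembedded tissue sealed against drying.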